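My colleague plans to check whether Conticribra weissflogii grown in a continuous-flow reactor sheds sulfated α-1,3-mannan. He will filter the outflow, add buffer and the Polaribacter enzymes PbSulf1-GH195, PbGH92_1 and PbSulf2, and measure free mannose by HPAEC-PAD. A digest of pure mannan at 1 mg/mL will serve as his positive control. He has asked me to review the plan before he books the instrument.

Including PbSulf2 is right, since the other enzymes release mostly mannose-6-sulfate. But no detector can see a product that never forms, and informal experience suggests that digestion can fail in this diatom's unpurified medium. His control shows only that the enzymes work on abundant, clean substrate.

He should load the outflow onto an anion exchanger, discard what elutes at 0.5–1.2 M NaCl, and desalt the 1.35–2.5 M fraction. Roughly a fifth of the mannan will be lost. He should then spike sample and buffer equally with pure mannan near the level of interest, keeping unspiked and heat-inactivated controls. A dilution series will give his detection limit, adjusted for enrichment and loss.

Why would the enzymes fail in medium? Nobody has established the cause. Other sulfated glycans might bind and inhibit them, or the mannan might be too scarce, since cultures can hold about a thousandth of his control's concentration. The column deals with both possibilities.

I would approve the revised plan, accepting "not detected" only with matching spike gains and an adequate, stated limit.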